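At about 540 joules per millilitre, a small ultrasound probe turns bacteria into a good protein-making extract. Twice that energy gives a poorer one, possibly by releasing interfering material. The general point is that output cannot safely be projected upward from input, because losses may rise faster than gains.

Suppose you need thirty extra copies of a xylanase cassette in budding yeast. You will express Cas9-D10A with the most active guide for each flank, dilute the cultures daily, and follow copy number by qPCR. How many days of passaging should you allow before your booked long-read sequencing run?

Match the parts before counting days.

| Extract | Array |
|---|---|
| Highest energy | Strongest nicks on both flanks |
| Protein yield | Copies gained |
| Possible interfering debris | Possible interference between breaks |

A schedule based on summed solo rates will probably be too short, and the arrays may not grow at all. Extract can be partly rescued afterwards by warming and spinning, but here you change the design.

Pair one strong nick with a gentler one. Rank guides alone in the finished cassette, then try a partner with a third to half the strong guide's rate, and a weak one, which can be surprisingly effective. Evidence is limited and pairs vary, so pilot three cultures each for three days. Divide thirty by the best pair's copies per generation, then by generations per day, to estimate your schedule.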